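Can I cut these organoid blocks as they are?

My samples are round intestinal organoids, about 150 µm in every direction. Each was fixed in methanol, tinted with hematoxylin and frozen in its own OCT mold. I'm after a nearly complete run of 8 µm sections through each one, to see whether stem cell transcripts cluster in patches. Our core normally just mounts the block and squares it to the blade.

Best answer: Your core's routine is fine. Tissue this thin causes trouble when it is also several millimeters long and must be cut lengthwise. A small tilt then puts one end deeper than the other, so few sections contain both. That is when it pays to plane some OCT flat on the chuck and re-embed the specimen on top.

Your organoids are round, so they have no long axis to bring into the cutting plane. However a sphere is turned, it presents the same depth to the blade. You can expect about 150/8, or 18 to 19 sections, with small profiles at either end of the run. With one organoid per block, you also have no neighbors to bring to a common level.

Mount the block, give it time to reach chamber temperature and align it as usual. Trim cautiously toward the stained dot, switching to 8 µm well before you reach it. Collect from the first sign of cells, record the section order and keep adjacent OCT from overlapping on the slide.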